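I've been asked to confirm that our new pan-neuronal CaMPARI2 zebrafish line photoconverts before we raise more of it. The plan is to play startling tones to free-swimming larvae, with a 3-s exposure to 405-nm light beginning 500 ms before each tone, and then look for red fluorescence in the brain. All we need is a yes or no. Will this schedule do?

Timing would matter if I were mapping acoustic escapes with 250-ms pulses. Although an escape can finish within 200 ms, hindbrain labeling is stronger and more consistent with light starting 750 ms after the tone than 250 ms after it. For that job I'd default to 750 ms and compare both onsets here, since results differ between labs.

But my exposure runs until 2.5 s after the tone, so it already covers both windows, and exposures this long give visible conversion. I'll run the schedule as written and look for red.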